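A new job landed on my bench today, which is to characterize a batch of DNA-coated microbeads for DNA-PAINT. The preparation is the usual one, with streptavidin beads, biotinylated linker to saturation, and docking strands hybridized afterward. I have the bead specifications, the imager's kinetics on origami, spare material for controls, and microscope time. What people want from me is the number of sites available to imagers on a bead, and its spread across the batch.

My starting expectation matters most. A 1 μm bead nominally carries about 3 × 10⁵ oligos, yet this preparation can leave only 10² to 10³ accessible sites. Even a packing estimate of 10⁴ would be too generous, and a bulk assay would include unreachable strands. The evidence comes from one product, without independent loading measurements, and crowding is only a possible explanation. I need to count binding on these beads.

First, I'll use HILO illumination and an astigmatic lens to see each entire bead. TIRF would show just the underside.

Next, I'll aim for about one event per site, using n = k_on × c × t. At 10⁶ M⁻¹ s⁻¹, 500 pM for 30 minutes gives 0.9. I'll take 100 ms frames and reduce the concentration if spots overlap. Diluting to suit nominal capacity would leave me with almost nothing.

I'll locate beads by autofluorescence, separate their localization clouds with DBSCAN, discard misshapen clouds, and note what fraction of beads looks like background.

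Localizations in consecutive frames become one event, unless they are separated by more than the mean lateral uncertainty. I won't use whole-bead qPAINT dark times if events occur simultaneously.

Then I'll simulate beads with various site numbers N, using binding rate k_on × c and our off-rate. Inverting the curve of events E against N gives each bead's count, corrected for missed and repeated visits. It should be near E/n.

To check it, I'll analyze half the movie and try another concentration, and N should hold steady. Beads with noncomplementary strands should give far fewer events.

Finally, I'll report the distribution as origami-equivalent accessible sites, which says nothing definite about total DNA. A slower true on-rate would lower my count proportionally without failing those checks, so later models must use my assumed rate. I'll also flag densities above about 2,000 sites per μm², where the approach is undemonstrated.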